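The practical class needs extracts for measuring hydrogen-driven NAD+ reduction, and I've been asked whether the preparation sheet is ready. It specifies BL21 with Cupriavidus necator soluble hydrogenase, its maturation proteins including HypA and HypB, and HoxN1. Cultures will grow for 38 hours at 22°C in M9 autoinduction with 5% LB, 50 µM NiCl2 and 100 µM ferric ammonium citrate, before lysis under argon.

The sheet combines a generous helping of a trace nutrient with a means of importing it efficiently. Generosity feels like insurance, but anything needed in traces can have an optimum, and one concentration can't tell me which side of it I'm on.

How much nickel is needed? At one atom per complex, even 30 mg/L of a 200 kDa enzyme holds just 0.15 µM. That's a lower bound, since uptake is incomplete, but we'd be adding over 300 times as much. In this system with HoxN1, 25–100 µM can depress both growth and activity, possibly through toxicity, though that's unproven. The students could get shallow traces, and I'd probably blame the lysis.

I can't simply declare high nickel wrong. Although 1 µM can satisfy this enzyme even without a permease, the regulatory hydrogenase induced with IPTG can improve up to 100 µM. The difference is unexplained, and labs disagree. Before signing off, I'll grow three cultures each at 0, 0.3, 1, 5, 25, 100 and 500 µM, and measure density and specific activity. The lowest concentration with full activity goes on the sheet.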